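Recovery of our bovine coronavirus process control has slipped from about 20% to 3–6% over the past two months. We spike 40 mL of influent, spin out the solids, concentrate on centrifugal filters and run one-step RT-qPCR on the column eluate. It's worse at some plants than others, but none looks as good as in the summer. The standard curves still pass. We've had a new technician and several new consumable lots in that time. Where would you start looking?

I'd start with the BCoV stock, because a decline at every plant points to something shared, and it loses titre with storage and repeated thawing. Extract the working stock directly alongside an untouched aliquot and compare with summer Cts. If it has slipped, switch to fresh single-use aliquots at −80 °C. If you already measure the spike with every batch, move this down the list.

Next come the filter and extraction lots, then technique. Split one spiked influent and have both the new technician and an experienced person process it with old and new lots, in duplicate. Include spiked buffer and a direct extraction of the spike. Poor direct yield implicates stock or extraction, while loss only after concentration implicates filters or handling. Watch spike contact time, spin settings and membrane rinsing, and check that ethanol was added to new wash buffers.

Seasonal changes in the sewage could explain the differences between plants. Run existing eluates neat and at 1:10, since a shift well under 3.3 cycles means inhibition, calling for dilution or cleanup. Standards in clean buffer won't reveal that, and DNA standards won't reveal a failing RT enzyme either. If only influent performs badly and dilution doesn't help, extract the pellet, as coronaviruses stick to solids and you may need to include them.

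Meanwhile, check whether PMMoV also fell. If it held steady, suspect the spike.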